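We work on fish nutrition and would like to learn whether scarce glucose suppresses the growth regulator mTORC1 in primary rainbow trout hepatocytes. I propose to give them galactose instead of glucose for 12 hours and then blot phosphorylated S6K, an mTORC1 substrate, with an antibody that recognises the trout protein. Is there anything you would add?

Add a sugar-free culture. In lipopolysaccharide-activated mouse dendritic cells grown from marrow with GM-CSF, low glucose activates the energy sensor AMPK and inhibits mTORC1, while galactose does neither. If trout hepatocytes share that behaviour, you would miss the inhibition.

Compare 10 mM glucose, 10 mM galactose and no sugar at 12 hours, using dialysed serum, viability counts and a 20 nM rapamycin control. Blot phospho-S6K and, for AMPK, phosphorylated acetyl-CoA carboxylase.

If neither treatment lowers phospho-S6K, look for residual glucose. If both lower it equally, keep galactose for that readout. If they differ, titrate glucose alone.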